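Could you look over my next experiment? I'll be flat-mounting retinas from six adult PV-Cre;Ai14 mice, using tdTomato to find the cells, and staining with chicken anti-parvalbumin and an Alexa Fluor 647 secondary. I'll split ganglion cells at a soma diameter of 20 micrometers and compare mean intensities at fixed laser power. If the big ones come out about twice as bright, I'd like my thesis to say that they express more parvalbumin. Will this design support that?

On its own, it will support only stronger labeling with that stain. In this kind of retina, large cells can be bright with a chicken parvalbumin stain yet dim with a rabbit one, though both label the same cells. Which is nearer the truth is unknown. Here is what I would do.

1. Co-stain reporter-free retina with your antibody and an independent one, using well-separated fluorophores. Reverse the fluorophores in a second piece.
2. Image without saturation, outline somata with an independent marker such as RBPMS, and measure both stains in each.
3. Subtract background and compare the stains' large-to-small ratios. Agreement on your difference supports the claim.
4. If a mismatch follows the fluorophore, examine detection. If it follows the antibody, titrate both and try each alone.
5. If it survives that, seek an endogenous tag or mass spectrometry of sorted cells. Don't average the stains or consult tdTomato brightness, which marks recombination.

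Until you have confirmation, write "labeling intensity" and name the chicken antibody and its detection setup.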